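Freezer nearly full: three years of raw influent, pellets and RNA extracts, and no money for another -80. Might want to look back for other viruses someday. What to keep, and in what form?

I'd keep all the RNA extracts, keep one pellet per site per week, and discard most of the raw influent, which takes the most space for the least virus.

Extracts are tiny and ready to test, so leave them at -80 in well-sealed low-bind tubes. Split future ones into two aliquots, but don't thaw old ones just to repack them. If they were DNase treated, or your concentration method favoured enveloped viruses, they may miss some future targets.

Pellets are your insurance, since you can re-extract them for DNA or RNA, and influenza, RSV and mpox are all readily detected in solids. Aim for about 0.5 to 1 g in a 2 mL cryovial at -80.

Some viruses stay substantially in the liquid, so retain one 40 to 50 mL influent sample per site per month, plus outbreak dates and any with no pellet or extract. If that won't fit, thaw once, concentrate by PEG or ultrafiltration, and extract total nucleic acid. A manual-defrost -20 beats the bin for overflow, though RNA will decline there.

Before discarding anything, rerun PMMoV on a few of the oldest extracts and pellets and compare with the original values. Record starting volumes, methods and thaw counts as you rebox on dry ice, because you'll need them to make any look-back quantitative.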